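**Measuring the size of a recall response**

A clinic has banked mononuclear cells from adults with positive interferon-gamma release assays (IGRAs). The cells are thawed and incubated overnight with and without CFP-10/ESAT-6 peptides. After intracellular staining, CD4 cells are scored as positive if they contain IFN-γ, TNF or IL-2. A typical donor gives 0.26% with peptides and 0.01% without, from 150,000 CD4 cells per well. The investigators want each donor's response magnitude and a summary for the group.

Subtract each donor's unstimulated frequency from the stimulated frequency. For the donor described, the response is 0.26% − 0.01% = 0.25% of CD4 cells. Count each cell once, however many cytokines it makes, and summarise the group by its median and interquartile range.

Subtraction can mislead when CD154 alone is used to decide who is sensitised after overnight culture. That marker's background can be high enough for leftover noise and non-specific activation to make many IGRA-negative people appear positive. Evidence on this is limited and varies between laboratories, so anyone adopting a CD154 readout should first try it on local IGRA-negative and IGRA-positive donors.

Here, however, the cells were scored by cytokine production, and background is very low. The example represents 390 positive cells against 15, giving a 95% counting error of about ±0.03 percentage points on the difference. That is small beside the response itself. Ordinary subtraction answers the investigators' question, and the net frequencies can be reported as they stand.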